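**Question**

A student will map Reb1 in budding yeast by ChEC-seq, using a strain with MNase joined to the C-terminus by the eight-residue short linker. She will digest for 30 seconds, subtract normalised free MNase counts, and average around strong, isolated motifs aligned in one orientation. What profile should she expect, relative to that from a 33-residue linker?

**Model answer**

The enzyme here has little slack. A tethered enzyme can fall silent if its anchor is held farther from the substrate than the connection allows. That is probably why Rap1, whose C-terminal domain is predicted to lie above its DNA-binding domains, cuts strongly with 33 residues and undetectably with eight. It makes the long linker the default for untested factors.

This factor, however, is Reb1, whose C-terminal fusion is known to cut essentially alike with either linker. She should expect clear cleavage, mainly on one flank of the motif, and no sharper than the long version gives. She can use the strain and analyse the data as planned.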